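A mycologist would naturally assume that a fungus lacking its sensor for the fungicide fludioxonil cannot respond to it. At modest doses, that holds. At a large excess, the stress pathway can switch on anyway, by a route nobody has identified, and the sensor looks less important than it is.

Whenever an effect has a second source, removing the first makes a deceptively small difference.

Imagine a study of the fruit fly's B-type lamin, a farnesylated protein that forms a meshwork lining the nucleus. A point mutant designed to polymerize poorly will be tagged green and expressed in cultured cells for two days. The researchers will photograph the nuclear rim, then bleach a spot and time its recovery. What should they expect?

Quite possibly, something much like wild type. Polymerization is their sensor, and the bypass is the farnesyl group, a greasy tail that sticks to membranes. It can keep a defective lamin at the rim and apparently restrain its movement too, so two tests can agree in wrongly clearing the mutation.

The mycologist can lower the dose, but this bypass is built into the protein and must be removed. Make both wild type and mutant with and without farnesylation, blocking it by changing the attachment cysteine to serine. Compare location and recovery within each pair at similar expression. A hidden defect should show in the anchorless mutant as extra cytoplasmic signal or greater mobility.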